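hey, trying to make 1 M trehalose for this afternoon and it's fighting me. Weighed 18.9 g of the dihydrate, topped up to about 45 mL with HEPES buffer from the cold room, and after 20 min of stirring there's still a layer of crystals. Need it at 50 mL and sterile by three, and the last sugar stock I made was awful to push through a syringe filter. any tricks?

Warm it up. Your amount is right for 50 mL of 1 M, but trehalose dissolves slowly in cold buffer. Stir it, covered, in a 40 to 50 °C water bath and it should clear in about 10 to 15 minutes. Let it cool to near room temperature, then make up to 50 mL and mix.

For sterilising, use a 0.22 µm PES vacuum unit, such as a 50 mL tube-top filter. If you only have syringe filters, use a 25 to 33 mm PES one with a 10 mL Luer-lock syringe, which takes less force than a big one. Rewarming to about 37 °C also thins the solution. Filter rather than autoclave because of the HEPES, and if crystals return in the fridge, just warm it again.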